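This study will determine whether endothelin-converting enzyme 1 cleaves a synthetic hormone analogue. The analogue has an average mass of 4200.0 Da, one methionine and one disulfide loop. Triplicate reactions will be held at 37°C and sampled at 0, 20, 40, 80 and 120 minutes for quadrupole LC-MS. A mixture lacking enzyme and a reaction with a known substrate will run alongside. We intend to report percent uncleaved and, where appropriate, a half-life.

The primary endpoint will be total full-length peptide, including its oxidized forms. Oxidation changes mass while leaving the backbone whole, and it can affect close to half the material over an incubation this long. An endpoint based on the starting mass would misclassify all of that as proteolysis.

1. Reactions will contain N,N-dimethylbenzamide as the internal standard. The baseline will be drawn before enzyme is added, and all aliquots will receive an equal volume of 0.5 M EDTA.

2. Full scans at 0 and 120 minutes will be searched for fragments and oxygen additions. Oxidized channels will be dropped only if these scans show negligible oxidation.

3. Selected ions will follow m/z = (4200.0 + 15.999n + 1.007z)/z for n added oxygens and charge z. For zero, one and two oxygens at charge six, these are 701.0, 703.7 and 706.3. One fixed set of abundant charge states will apply throughout.

4. Each form will be integrated where it elutes. Cleavage within the loop adds 18 Da and can be mistaken for oxidation, so ambiguous samples will be reduced. Species that split will be classed as cleaved.

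5. We will calculate R as the sum of unmodified and oxidized areas divided by the internal standard area. Percent uncleaved will equal 100 × R(t)/R(0). If R drifts with increasing oxidation, areas will be divided by relative responses obtained from a deliberately oxidized standard.

6. Oxidation will be quantified and reported for every aliquot. The mixture lacking enzyme will supply no correction factor, since oxidation may vary with the enzyme preparation. Evidence for that dependence is sparse, and comparing our mixtures will check it here.

7. A half-life for cleavage will be fitted only if the total declines as fragments accumulate. Unexplained loss will prompt checks for adsorption and other modifications. A steady total without fragments will support resistance if the known substrate is cleaved. We will draw no conclusion about retained potency.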